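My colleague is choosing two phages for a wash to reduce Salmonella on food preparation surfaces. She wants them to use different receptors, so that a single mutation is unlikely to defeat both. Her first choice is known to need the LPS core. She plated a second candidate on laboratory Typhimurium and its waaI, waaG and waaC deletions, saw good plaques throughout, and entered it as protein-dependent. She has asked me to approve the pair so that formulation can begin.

Most people would start by pairing the phages from that table, but both could depend on the core. Her deletions all strip away O-antigen, potentially letting the candidate reach a protein that is covered on the smooth cells the wash must kill.

Before approving, I would ask her to test both phages on ΔwaaB and its complemented derivative. This deletion removes a side-branch galactose while leaving O-antigen attached, which she should verify by silver staining. Those titres get divided by the wild-type titre. Her truncations need comparing with ΔwaaL, a rough strain whose core is whole.

She also needs adsorption values for every strain, including those with good plaques. She can begin at 0.01 phage per cell for 20 minutes and compute 1 − (supernatant titre / cell-free control titre).

If ΔwaaB stops both phages and complementation rescues them, one mutation defeats her pair. If the candidate still infects, its need for main-chain sugars stays open. Nobody knows how common these alternative routes are, but her plates cannot exclude one.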